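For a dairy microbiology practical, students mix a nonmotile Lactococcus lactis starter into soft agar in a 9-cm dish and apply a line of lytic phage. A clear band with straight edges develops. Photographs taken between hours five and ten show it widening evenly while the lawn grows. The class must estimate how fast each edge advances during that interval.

**Question 1. When would straight edges give a misleading picture of phage clearing?**

They can mislead when a chemotactic front swims past phage. The killed region retains attractant, which turns neighboring cells inward. A gap that widens across a small dish may then close farther out, leaving only a slender infection traveling with the front. Detecting that takes a larger plate and longer imaging.

**Question 2. Does that mechanism operate in this practical?**

It does not, because the starter is nonmotile. Its cells grow where they were poured and cannot swim toward anything left in the band. The edges advance through phage diffusion and repeated local infection, so the ordinary dish and a linear fit are suitable.

**Question 3. How should the class calculate the speed?**

Measure band width at the same marked positions in each photograph, average them, and regress width on time. Halve the slope, since two edges contribute. Report that speed for hours five to ten, using variation among the class's dishes to estimate uncertainty.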